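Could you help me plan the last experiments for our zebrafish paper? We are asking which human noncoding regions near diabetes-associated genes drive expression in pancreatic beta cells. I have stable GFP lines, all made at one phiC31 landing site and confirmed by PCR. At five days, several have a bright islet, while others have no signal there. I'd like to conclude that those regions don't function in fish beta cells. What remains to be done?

First establish that the dark lines have beta cells. A larva whose beta cells are absent or have changed identity can be dark whatever the enhancer can do, and your PCR, landing site and bright lines don't address that.

1. Stain about ten five-day carriers per line for insulin and GFP in separate channels, together with a bright line.
2. Find the principal islet anatomically and image right through it. Compare its insulin signal and size with the control.
3. Call a region active if insulin-positive cells contain GFP. Normal insulin without GFP supports no detectable activity at five days. If neither appears, report the region as inconclusive.
4. For those unresolved lines, confirm antibody penetration by staining neighboring alpha cells for glucagon. Then try a second beta cell marker and fish from another founder. Absent insulin alone doesn't show that cells died or that your construct is to blame.
5. Publish all three categories with larval counts, keeping every tested line in the denominator.

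I can't predict whether any line will be affected, but only those with normal beta cells can support your conclusion.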